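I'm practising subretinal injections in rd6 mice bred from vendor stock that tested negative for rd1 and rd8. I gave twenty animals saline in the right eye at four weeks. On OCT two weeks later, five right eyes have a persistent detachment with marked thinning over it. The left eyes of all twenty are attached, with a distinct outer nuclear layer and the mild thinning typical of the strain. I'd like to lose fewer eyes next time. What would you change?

The usual response is to blame the injection, which can mislead when rd6 stock hides *Pde6b* rd10, an exon 13 allele that rd1 assays miss. However, rd10 homozygotes lose the outer nuclear layer in both eyes by six weeks. Your five mice retain it in their uninjected eyes, so that cannot explain their damage, and the usual response is right. Treat this as surgical injury. Reduce the volume, inject more slowly, steady the needle, and confirm reattachment by OCT. Exclude persistently detached eyes under a rule set in advance.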